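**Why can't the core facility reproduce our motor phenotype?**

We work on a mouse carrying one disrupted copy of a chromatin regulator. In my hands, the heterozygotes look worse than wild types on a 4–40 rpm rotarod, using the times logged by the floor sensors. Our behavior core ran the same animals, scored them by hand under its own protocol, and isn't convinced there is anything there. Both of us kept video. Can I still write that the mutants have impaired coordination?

**Best answer:** Ask what stops the core's stopwatch. Many protocols end at the first passive rotation, when the mouse grips the rod and goes all the way around. Your sensors wait for a fall. If wild types simply hang on longer, you could both have measured correctly.

Test this on footage that continues to the fall:

1. Extract the total time, first rotation time and number of rotations from each trial. Label trials that hit the cutoff or contain no rotation.
2. Call the stretch before the first rotation walking time, using the whole trial if the mouse never rotated. Subtract it from the total to get remaining time.
3. Fit each measure by genotype and sex, with trial repeated within mouse. With many zero remainders, get intervals by resampling entire mice.

The mean walking gap and mean remaining gap sum to your original effect. A walking deficit would support your wording. If the gap lies mostly later and heterozygotes rotate less, write that they appear less able or less motivated to hold on. Compare weights and measure grip before saying "weak". Also, a nonsignificant result from the core does not establish normal walking unless its interval excludes an important deficit.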